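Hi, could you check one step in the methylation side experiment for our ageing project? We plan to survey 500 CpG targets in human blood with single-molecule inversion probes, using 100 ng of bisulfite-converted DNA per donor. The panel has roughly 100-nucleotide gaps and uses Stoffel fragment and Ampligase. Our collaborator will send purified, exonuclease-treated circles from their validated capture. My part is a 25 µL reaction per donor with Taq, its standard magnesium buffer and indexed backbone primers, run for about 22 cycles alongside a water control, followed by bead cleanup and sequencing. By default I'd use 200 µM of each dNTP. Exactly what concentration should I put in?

I'm setting the dNTP concentration for the PCR on finished circles. The gap fill has its own constraints, since excess nucleotide can encourage extension past the ligation junction (though labs report mixed results on whether this hurts capture), but that step is already validated and complete. Purification means its reagents should not materially alter my reaction.

Does bisulfite conversion change anything? The original DNA contains uracil, but the circles are copies made with ordinary nucleotides, and Taq reads through uracil anyway. The inserts will be AT-rich, so I should check that dATP and dTTP won't run short.

At 200 µM in 25 µL, I have 5 nmol of each nucleotide. Assuming typical primers at 0.4 µM, I can make at most 10 pmol of product. With arms, backbone and indexed adapters around a 100-nucleotide gap, I estimate about 250 base pairs, requiring 5 nmol of nucleotides in total out of the 20 available. Even at 80% AT, that uses only 2 nmol each of dATP and dTTP. The primers would run out first, so 500 targets and 22 cycles give me no reason to add more.

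Magnesium is the other possible constraint, because dNTPs bind it roughly one to one. Standard Taq buffer supplies about 1.5 mM, and 0.8 mM total dNTP leaves the usual working amount free. Raising the dNTPs would eat into that, while lowering them offers no clear benefit here.

I see no dNTP-related risk that warrants changing the default. I'll use 200 µM of each dNTP, which is 0.5 µL of a mix containing 10 mM of each per 25 µL reaction, and run the PCR as planned.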